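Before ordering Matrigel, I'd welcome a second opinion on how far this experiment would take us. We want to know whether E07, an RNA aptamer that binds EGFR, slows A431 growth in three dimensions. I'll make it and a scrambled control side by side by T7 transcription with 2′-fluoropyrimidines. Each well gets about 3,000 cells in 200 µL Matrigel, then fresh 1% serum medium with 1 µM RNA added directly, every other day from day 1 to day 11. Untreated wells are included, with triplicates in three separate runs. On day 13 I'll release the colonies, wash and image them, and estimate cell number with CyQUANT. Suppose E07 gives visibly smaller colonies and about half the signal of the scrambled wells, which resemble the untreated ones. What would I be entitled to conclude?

You could conclude that E07 specifically slows A431 growth in Matrigel, leaving roughly half as many cells by day 13, consistent with EGFR inhibition. Smaller colonies and lower DNA signal support each other.

I did consider interferon induction by the 5′ triphosphate left by T7. However, the scrambled RNA carries the same end at the same dose and does nothing. E07 may be internalised more through EGFR, but RIG-I senses RNA in the cytosol, and without transfection very little escapes endosomes. The 2′-fluoropyrimidines also dampen endosomal RNA sensing. That makes interferon an unlikely explanation for a twofold difference, so I would order the Matrigel and run the experiment as planned.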